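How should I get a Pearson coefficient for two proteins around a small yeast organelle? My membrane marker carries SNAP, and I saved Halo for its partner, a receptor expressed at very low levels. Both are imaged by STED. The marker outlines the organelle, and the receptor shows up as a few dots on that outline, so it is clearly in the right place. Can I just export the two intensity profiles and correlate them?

Those few dots are the warning. They show location, but their spacing largely reflects which molecules happened to be labelled and detected, which drags r towards zero.

Move Halo, usually the denser label, to the membrane marker and keep STED for that channel. Fuse the receptor to GFP and record it confocally first, pooling more molecules per spot. Check registration, trace the STED outline and correlate both intensities along it. The answer will have confocal resolution. This preference rests on observed signal quality, so pilot it at your lowest expression level.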